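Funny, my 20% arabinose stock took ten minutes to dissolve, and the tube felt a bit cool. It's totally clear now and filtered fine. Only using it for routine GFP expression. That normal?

Yes, that's normal. Arabinose absorbs heat as it dissolves, so the tube cools a little, and ten minutes is reasonable for a 20% solution. Go ahead and use it. A 1:100 dilution gives the usual 0.2% for induction, and gentle warming to 37 °C will speed up the next batch.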